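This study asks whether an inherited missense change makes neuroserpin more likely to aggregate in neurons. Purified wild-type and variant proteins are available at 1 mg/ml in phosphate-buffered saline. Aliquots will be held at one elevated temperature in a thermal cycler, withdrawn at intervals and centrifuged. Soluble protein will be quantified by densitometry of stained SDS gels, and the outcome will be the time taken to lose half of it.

**Design.** Both time courses will be run with and without a macromolecular crowder. The interior of a neuron holds hundreds of grams of macromolecules per litre, which encourages proteins to associate. Two proteins that disappear at the same rate in saline may separate under those conditions, and adding time points in saline would not reveal it.

**Measurements.**

1. Each stock will receive three volumes of either buffer or 40% (w/v) Ficoll 70 in buffer, dispensed by positive displacement. This gives 250 μg/ml protein in zero or 30% Ficoll.
2. A pilot will identify one temperature and a sampling schedule that capture half loss in all four groups.
3. The groups will share each of at least three runs, with matched aliquots held at 4°C.
4. Withdrawn samples and controls will be chilled and diluted to the same protein concentration and the same low Ficoll concentration, because viscosity slows pelleting.
5. After 20 minutes at 10,000 × g, supernatants will be run beside standards in matching medium, within the stain's linear range.

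**Estimation.** Each band will be divided by its own group's cold control, and the half-loss time will be fitted. For each medium, R = half-loss time of variant / half-loss time of wild type. We will report both ratios and R(Ficoll)/R(buffer), with confidence intervals. A quotient convincingly below one means that Ficoll penalizes the variant selectively, even if R(buffer) equals one.

**Supporting work.** Native gels will look for soluble oligomers, which SDS gels can count as surviving protein. Any added cysteine will prompt paired reducing and non-reducing gels. Inhibitory activity will be measured at 37°C.

**Scope.** Evidence for such hidden defects is limited, so we assume no effect size. We will titrate Ficoll and compare dextran and sucrose before crediting crowding itself. Conclusions will concern irreversible loss of folded protein and will not establish how it folds in neurons.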